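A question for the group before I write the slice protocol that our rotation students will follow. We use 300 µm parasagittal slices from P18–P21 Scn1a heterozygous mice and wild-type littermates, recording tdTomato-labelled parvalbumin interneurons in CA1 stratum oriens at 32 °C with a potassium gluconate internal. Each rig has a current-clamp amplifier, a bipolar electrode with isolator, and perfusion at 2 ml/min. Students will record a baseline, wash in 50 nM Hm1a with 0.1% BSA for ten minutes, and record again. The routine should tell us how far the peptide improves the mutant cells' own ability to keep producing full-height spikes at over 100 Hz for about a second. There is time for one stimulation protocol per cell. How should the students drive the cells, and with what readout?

Because we want the cells' own firing ability, we should inject current through the patch pipette. The bipolar electrode would bring in synaptic depression, recruited inhibition and possible presynaptic effects of Hm1a, while antidromic stimulation would bypass normal spike initiation.

Should we use brief pulses or sustained steps? Pulses fix the frequency neatly, but strong ones can force spikes from a weakened cell, and the gaps let sodium channels recover. Mutants might then follow well at baseline, leaving little to rescue. Hm1a slows Nav1.1 inactivation, so its benefit should be clearest during sustained depolarisation, when spikes shrink and eventually fail. A single amplitude could miss that point, but a family of steps finds it in each cell and still counts as one protocol.

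A simple spike count could mislead us by including stunted events, so we need a fixed height criterion. Peptide delivery is less worrying, since BSA limits adsorption and ten minutes supplies 20 ml, many times a typical chamber volume. What could still make a convincing rescue false is a change that would have occurred anyway with ten minutes of dialysis or with albumin. Comparing each cell with its own baseline cannot reveal that, but a vehicle wash can.

I am confident that conventional one-second steps are right here. As starting settings, we hold near −70 mV and step every ten seconds in 100 pA increments until firing fails or we reach about 1.5 nA, then repeat the same series in Hm1a. We plot full-height spikes against current, counting those that reach, say, 80% of the first baseline spike's amplitude. Our main readout is each cell's change in maximum count, noting whether firing stays above 100 Hz in the final 200 ms, with wild type as the benchmark. Students should interleave vehicle-only cells, with BSA present throughout all recordings, and recheck bridge balance before each series so that access drift does not distort spike height.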